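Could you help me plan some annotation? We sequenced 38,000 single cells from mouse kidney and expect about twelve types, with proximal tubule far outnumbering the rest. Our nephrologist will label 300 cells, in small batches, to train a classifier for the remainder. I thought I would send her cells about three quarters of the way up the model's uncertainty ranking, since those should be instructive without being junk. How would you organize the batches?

In expression data cleared of doublets, the most uncertain cells tend to make better training examples than random cells, while those near the 75th percentile make worse ones. Your band would probably waste her time. It may fail because it misses both the hardest boundaries and broad coverage, though that explanation is untested.

1. Remove doublets first, so the ranking need not double as a junk filter.
2. Cycle through your twelve types, taking the remaining cell with the highest mean marker expression for each, until she has labeled about 20.
3. Fit a random forest on about 20 principal components.
4. Calculate H = −Σ p log₂ p from each unlabeled cell's class probabilities.
5. Send her the ten highest, letting her reject suspicious cells individually. Refit and repeat until you reach 300.

Tally the types she finds, because an unlabeled tubule segment resembling a labeled one may never look uncertain. This advice is not established for heavy doublet contamination or unreliable labels. You can check it on annotated kidney data by comparing held-out balanced accuracy against 300 random labels over about ten splits.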